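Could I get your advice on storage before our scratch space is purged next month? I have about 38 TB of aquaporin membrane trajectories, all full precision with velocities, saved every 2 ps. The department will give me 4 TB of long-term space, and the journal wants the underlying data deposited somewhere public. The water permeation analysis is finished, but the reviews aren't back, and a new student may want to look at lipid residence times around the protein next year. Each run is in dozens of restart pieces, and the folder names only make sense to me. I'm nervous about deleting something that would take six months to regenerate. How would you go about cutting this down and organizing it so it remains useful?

Convert to compressed coordinates without velocities. XTC alone should bring you to roughly 6 TB, and keeping every 20 ps makes that about 600 GB, ample for lipid residence times. For reviewers, also keep protein and all water at 2 ps for key runs, up to about 2 TB, because thinning loses fast permeation detail.

Join the pieces with gmx trjcat or equivalent, organize by system and replica, and write a README mapping old names to new. Keep all inputs, force fields, scripts and final checkpoints so runs can be extended.

Deposit those with permeation tables and sparser trajectories on Zenodo, which normally allows 50 GB per record. Before the purge, check for time gaps, reproduce one permeation result from the reduced files, and ask whether your computing centre can hold the originals on tape until acceptance.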